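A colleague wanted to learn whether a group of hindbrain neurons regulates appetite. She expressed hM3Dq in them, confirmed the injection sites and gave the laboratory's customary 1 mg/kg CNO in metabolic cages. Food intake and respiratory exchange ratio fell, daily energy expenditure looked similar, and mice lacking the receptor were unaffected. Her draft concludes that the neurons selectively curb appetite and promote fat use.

**Review**

The word "selectively" is not yet supported. Driving these neurons so strongly could produce torpor-like suppression, which would pass both her controls, and daily averaging can conceal a brief expenditure drop. She should replot by hour, then test vehicle and 0.03, 0.1, 0.3 and 1 mg/kg, measuring expenditure throughout and body temperature before dosing and 2 and 24 hours later. Her conclusions should come from the lowest effective dose at which neither measure declines. Until then, the draft should state the dose, describe the reductions and acknowledge that a torpor-like response remains possible.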